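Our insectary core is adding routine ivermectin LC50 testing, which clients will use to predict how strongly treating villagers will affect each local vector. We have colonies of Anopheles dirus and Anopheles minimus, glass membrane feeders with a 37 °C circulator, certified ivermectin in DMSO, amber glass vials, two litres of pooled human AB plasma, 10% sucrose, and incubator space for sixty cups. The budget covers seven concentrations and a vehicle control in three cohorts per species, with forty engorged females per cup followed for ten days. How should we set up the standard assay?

Eight treatments, three cohorts and two species take 48 cups, so we have room. DMSO can itself harm mosquitoes, but at a uniform 0.1% with a vehicle control it should not distort the curve. Amber glass limits light damage, and plasma proteins should keep ivermectin off the feeder walls. They also bind the drug, but they do that in villagers too. Sucrose blunts appetite, which the usual fast before feeding handles.

The plasma, though, is also the entire meal. Without red cells, our females get a fraction of the normal protein and almost no haem. Anophelines also concentrate cells while expelling fluid as they feed, so plasma alone could change the dose retained, the pace of digestion and the stress on the gut while the drug acts. Selecting engorged females deals with poor feeding but leaves those differences intact. We cannot be sure of the size or direction of the shift, and it need not be equal in An. dirus and An. minimus. We risk reproducible LC50s, with healthy controls, that misrepresent both potency and the gap between species.

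Our certified compound also lacks the metabolites a treated person produces. These may add killing, so even a realistic spiked meal could understate what treatment achieves.

We will make the standard meal reconstituted blood, adding fresh washed human red cells to our plasma at 40% haematocrit. We will feed seven geometrically spaced concentrations suited to each species, plus vehicle, at 37 °C to age-matched females, then record deaths daily among forty engorged females per cup. Day-ten LC50s and intervals will come from a fit allowing for control mortality and cohort. Reports will state that the values describe parent ivermectin per millilitre of whole blood, and that predicting village effects requires calibration against blood from treated people.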